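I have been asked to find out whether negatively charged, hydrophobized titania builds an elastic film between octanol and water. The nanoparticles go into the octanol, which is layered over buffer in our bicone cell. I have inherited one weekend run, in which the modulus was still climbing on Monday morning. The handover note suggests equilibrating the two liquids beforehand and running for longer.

That climb could be sediment, which a bicone cannot tell from film. The interface may repel my particles while water entering the octanol makes them aggregate and sink onto it. Equilibrating first could therefore make things worse. The evidence is indirect and from silica, so I will test titania itself. I will stand dispersions in dry, partly wet and saturated octanol, and dry octanol over buffer, matching the cell's material, depth and run time, and track haze and supernatant concentration. I will also compare pendant drop tension with a particle-free blank. Haze and unchanged tension would make this climb probable sedimentation.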